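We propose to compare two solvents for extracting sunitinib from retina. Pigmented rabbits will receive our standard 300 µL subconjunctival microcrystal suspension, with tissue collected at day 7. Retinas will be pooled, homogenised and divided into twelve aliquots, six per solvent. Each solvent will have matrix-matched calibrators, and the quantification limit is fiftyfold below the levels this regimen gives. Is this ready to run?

Unequal ion suppression between the extracts is the obvious concern, but your matched calibrators cover it.

I also paused over the generous injection volume. Spreading a slowly dissolving deposit probably exposes it to more of the vessels that remove drug, as well as to more absorbing surface. Under the conjunctiva, a dilute bleb can leave several times less in the retina than the same dose kept compact. That would mislead anyone judging how well the formulation delivers.

It may well happen in your rabbits, but to bias your comparison it would have to affect one solvent's samples differently from the other's. All twelve come from one homogenate, so they start at the same concentration whatever was lost in the animal, and that concentration is comfortably measurable. Keep the 300 µL injection, mix and divide the pool as planned, and compare the amounts extracted. It is ready.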